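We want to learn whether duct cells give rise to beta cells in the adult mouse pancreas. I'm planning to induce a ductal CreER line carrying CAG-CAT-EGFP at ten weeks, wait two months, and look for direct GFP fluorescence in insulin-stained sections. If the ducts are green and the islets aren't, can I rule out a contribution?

First add a ROSA26-targeted reporter, detected with amplified antibody staining alongside insulin. In young P0-Cre mice, native CAG-CAT-EGFP misses olfactory neurons that amplified ROSA26-lacZ reveals. The mechanism is unproven, results vary between labs, and the discrepancy isn't established for pancreas. Check yours by comparing native and amplified GFP on adjacent sections, with Cre-negative controls.

Early ubiquitous Cre can confirm expression in beta cells, but cannot validate adult recombination, so measure duct labelling after induction at ten weeks. Report no detectable contribution only if those controls pass and both reporters stay negative across many islets.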